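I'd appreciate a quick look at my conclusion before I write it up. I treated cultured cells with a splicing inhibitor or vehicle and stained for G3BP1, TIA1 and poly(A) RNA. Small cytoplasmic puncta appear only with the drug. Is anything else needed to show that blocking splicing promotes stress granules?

That conclusion could have the direction backward. Splicing inhibition suppresses canonical stress granules, but unstressed controls have almost none to lose. Pretreat with drug or vehicle, then count granule-positive cells with and without arsenite (0.25 mM, final 30 min). Titrate the pretreatment, as few cell lines have been examined.

Your markers also label other assemblies. Alongside arsenite controls, check the puncta for eIF3b, eIF4B and RPS6 and for sensitivity to cycloheximide and ISRIB. Unless the combined results support their identity, call them "stress-like granules".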